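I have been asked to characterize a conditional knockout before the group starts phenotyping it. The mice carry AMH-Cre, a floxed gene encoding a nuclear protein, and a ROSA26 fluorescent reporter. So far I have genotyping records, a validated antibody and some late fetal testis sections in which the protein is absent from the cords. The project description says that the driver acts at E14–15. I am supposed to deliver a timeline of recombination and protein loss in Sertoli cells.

What catches my attention is that nothing in hand shows a stage before recombination. A published deletion date is an upper bound, shaped by the stages examined and the sensitivity of the assay. The Plekha5 AMH-Cre line can activate a ROSA26 reporter in essentially all Sertoli cells by E12.5, with protein disappearing about a day later. A series built around E14–15 could miss everything, and even E12.5 may be too late for a baseline.

I will confirm which line we have, then collect E11.5, E12.5 and E13.5, plus E14.5 to confirm loss or catch a stable protein. The E11.5 embryos need sexing by PCR because cords have not formed. If litters are scarce, I will stain E12.5 first, go earlier if labeling is complete, and go later only while protein persists.

Embryos with Cre, the reporter and wild-type target alleles will show labeling without knockout effects. I will identify Sertoli cells by GATA4 or WT1 together with position in cords, since both also mark other somatic cells. AMH and SOX9 could fade after deletion. I will exclude the PAX8-positive rete testis, where the driver is inactive.

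For each embryo I need two fractions: reporter-positive Sertoli cells over all Sertoli cells, and protein-negative labeled cells over all labeled cells. Each transition gets reported as an interval between stages. If my earliest stage is fully labeled, I can only write "by that stage."

Labeled cells that retain protein would not mean failure, because RNA and protein outlast excision. I will confirm excision by PCR on sorted fetal reporter-positive cells, since recombined cells may die before birth. Neighboring cells that express the target will control for staining.

The evidence for early timing is limited, and other labs' results are mixed. I must check the onset and lag in our mice, including whether E11.5 really is negative.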